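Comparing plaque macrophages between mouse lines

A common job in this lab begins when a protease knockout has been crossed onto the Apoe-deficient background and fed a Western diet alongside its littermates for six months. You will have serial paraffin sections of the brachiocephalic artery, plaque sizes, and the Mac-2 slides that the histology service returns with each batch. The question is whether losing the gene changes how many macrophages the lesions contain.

1. Stain spare sections for CD68 and base your answer on that. This step matters most. Mac-2 detects galectin-3, which can be absent from well over half the macrophages in old plaques. The labelled share declines with progression, increases with statins or cholesterol withdrawal, and can depend on genotype. MMP12, for instance, cleaves galectin-3. A knockout can therefore have fewer macrophages with no drop in Mac-2, and blinded scoring will not reveal it.

2. Include galectin-3 and a nuclear counterstain, so that both markers can be assigned to individual cells. Use adjacent sections if the antibodies cannot be combined.

3. Count the whole plaque in three to five sections per mouse, because selected fields may not represent the lesion.

4. Work out f = double-positive cells / all CD68-positive cells for each mouse. Present it separately from the total, since a gene may affect phenotype, abundance or both.

5. Compare f between genotypes and check that the stains agree. The knockout-to-control macrophage ratio should be near the Mac-2 ratio × f(control)/f(knockout). Areas and counts differ, so this cannot replace step 1. Never take f from a paper, as the available estimates rest on few animals and may depend on antibody, threshold and site.

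6. Look for overlap between CD68 and smooth muscle actin, because smooth muscle cells can switch on CD68. Some also lose actin, so claims about origin require lineage tracing.

7. Measure collagen, smooth muscle and necrotic core before calling either line's plaques more stable. Macrophages alone cannot establish that.

8. If no tissue remains, report "Mac-2-positive area" and say that total macrophage content is undetermined. Accept Mac-2 as a stand-in only after showing that f is high and similar in both lines, which is more likely in early lesions.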